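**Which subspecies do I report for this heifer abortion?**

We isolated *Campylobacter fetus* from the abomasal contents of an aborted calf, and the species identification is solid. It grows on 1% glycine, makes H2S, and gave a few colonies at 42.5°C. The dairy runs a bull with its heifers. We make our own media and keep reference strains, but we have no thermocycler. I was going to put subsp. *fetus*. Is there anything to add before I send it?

**Best answer**

For now, send "*C. fetus*, subspecies undetermined; *venerealis* not excluded." Some *venerealis* strains grow in glycine up to 1.1%, so your plate can pass either subspecies. H2S doesn't settle it because biovar intermedius makes it too, and growth at 42.5°C is inconsistent. You could be missing a notifiable infection. **What you need for a *fetus* call is growth above 1.1%.**

1. Make agar with 0, 10, 11, 12, 13 and 15 g of glycine per liter, giving 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. This spacing is sensible but unvalidated. Include the blood in your liter, or the dilution can shift a plate by a whole step.
2. Adjust your isolate to McFarland 1 and inoculate two plates per level.
3. Do the same with genetically typed *fetus*, classical *venerealis* and intermedius strains.
4. Incubate everything microaerobically for roughly three days at 36–37°C.
5. Read the controls first. You want all three growing without glycine and *fetus* alone growing above 1.1%. Otherwise, don't interpret the run.
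6. Write down the highest level at which your isolate clearly grows.
7. Check H2S in cysteine medium, and add selenite reduction.

Growth above 1.1% with both reactions positive means presumptive subsp. *fetus*. Without growth above 1.1%, two positives point to *venerealis* biovar intermedius, and two negatives point to classical *venerealis*. Repeat or refer anything borderline or any other combination.

List the concentrations on your report and keep the word "presumptive." The cutoff hasn't been widely checked, which is why your controls matter, and *fetus* and intermedius can still be confused in either direction.

Send the isolate to a reference lab if it looks like *venerealis* or affects breeding certification. They can look for ISCfe1, which indicates *venerealis*, and then *tcyB*, which intermedius retains and classical strains have lost. Genome phylogeny resolves the rare exceptions.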